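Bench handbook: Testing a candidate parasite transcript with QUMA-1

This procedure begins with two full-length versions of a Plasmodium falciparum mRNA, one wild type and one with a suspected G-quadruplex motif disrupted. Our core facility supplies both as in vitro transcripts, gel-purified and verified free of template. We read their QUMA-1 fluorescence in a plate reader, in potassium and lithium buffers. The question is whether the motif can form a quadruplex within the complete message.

QUMA-1 can report only on material that is in the well, and the sole nucleic acid in these wells is RNA. In fixed parasites, nuclear DNA appears to supply much of the fluorescence, so slides need nuclease controls. These transcripts come with neither genome nor template, so read their background-corrected fluorescence directly as RNA signal.

1. Check that both transcripts are intact, and dilute them to the same molar concentration. Degradation or unequal loading could otherwise look like a folding difference.
2. Prepare each in buffer containing 150 mM potassium and, separately, 150 mM lithium. Potassium stabilises quadruplexes, whereas lithium provides the same ionic strength with little stabilisation.
3. Heat all samples briefly and cool them slowly together, so that they share the same folding history.
4. Add the same concentration of QUMA-1 to every well, including RNA-free blanks for each buffer. The blanks measure light from the free dye, buffer and plate.
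5. Read replicate wells at one gain setting and subtract the matching blank. This puts all four conditions on a common scale.
6. Calculate the potassium reading minus the lithium reading for each transcript. A potassium-dependent increase that shrinks when the motif is disrupted supports a quadruplex at that site. This is the decisive comparison, because a long RNA may also bind dye elsewhere.
7. Repeat with independently folded samples, so that the conclusion does not rest on one set of dilutions.
8. Record a positive result as capacity to fold in vitro. Proteins in a living parasite may keep the same motif unfolded. If you need to know its function, disrupt it with synonymous mutations and measure both protein and transcript levels, which helps separate effects on translation from effects on RNA abundance.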